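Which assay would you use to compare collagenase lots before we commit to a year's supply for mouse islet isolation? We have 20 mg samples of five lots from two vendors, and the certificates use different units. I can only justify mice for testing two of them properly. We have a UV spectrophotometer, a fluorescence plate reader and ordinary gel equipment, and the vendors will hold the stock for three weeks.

I'd use fluorescein-labelled DQ collagen I on the plate reader, with your current lot as the benchmark. Compare initial slopes per mg across three dilutions, using about 25 µg/ml substrate in calcium-containing buffer at 37°C and reading at 495/515 nm. FALGPA is a cheaper alternative, but mainly reports class II collagenase.

Also run FITC-casein, because neutral protease strongly affects digestion and islet damage, and an SDS gel to spot degraded collagenase. About 2 mg per lot covers everything.

In week one, pick the two lots closest to your current one in both activities. In week two, test them at matched collagenase activity, ideally on three mice each (about 3 to 5 mg per mouse). Choose on islet yield, overnight survival and glucose-stimulated insulin secretion, since no bench assay reliably predicts these.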